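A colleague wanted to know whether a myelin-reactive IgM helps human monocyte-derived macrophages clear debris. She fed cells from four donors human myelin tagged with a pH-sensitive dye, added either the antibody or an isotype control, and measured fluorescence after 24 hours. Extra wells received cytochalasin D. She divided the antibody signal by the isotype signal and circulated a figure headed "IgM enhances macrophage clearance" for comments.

The heading requires a condition that is missing: macrophages with myelin and vehicle alone. Control IgM can reduce myelin uptake, so her ratio could reflect a lowered denominator. Cytochalasin D cannot resolve this, since it stops ordinary and stimulated uptake alike. Evidence for suppression is limited to one control product in microglial cultures, and whether it occurs in her macrophages has to be measured.

She should repeat the assay with at least three donors, placing vehicle (V), antibody (T) and isotype (C) together on each plate. Doses and buffers should match, preservatives should be removed, and complement should remain active. After subtracting background, she should calculate T/V, C/V and T/C per donor and report each with a confidence interval derived from the log ratios.

"Enhances" is justified only if the T/V interval exceeds 1 throughout. If the T/C interval does too, the enhancement is specific. A C/V below 1 would expose inflation in her original comparison and warrant a second nonbinding IgM. Meanwhile, the figure can only describe a difference between two antibodies.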